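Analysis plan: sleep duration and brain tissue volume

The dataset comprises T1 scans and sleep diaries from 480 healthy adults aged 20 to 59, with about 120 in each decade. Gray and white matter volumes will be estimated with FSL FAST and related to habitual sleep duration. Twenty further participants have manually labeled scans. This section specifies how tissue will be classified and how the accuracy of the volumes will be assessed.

Tissue volumes arise from FAST's interpretation of voxel intensities, guided by any spatial priors it receives. Standard MNI priors can shift that interpretation similarly in everyone, even when they only initialize it. Cohort maps averaged from such outputs would retain part of the shift. We will therefore derive age-matched priors from prior-free segmentations and use them through final classification.

1. Participants will be assigned to four decade bands, with the manually labeled scans withheld.
2. Each brain will be bias-corrected, extracted and segmented in native space with no priors. No MNI-seeded output will be reused. Partial volume maps will be saved and reviewed for common errors, including lesions classed as gray matter.
3. Within each band, scans will be scaled to the same gray matter intensity, aligned rigidly to MNI to preserve size, and averaged. Nonlinear registration and averaging will be repeated from coarse to fine until the root mean square difference between successive templates plateaus.
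4. Each participant's final transform will be applied to their partial volume maps, and each tissue will be averaged separately.
5. The resulting priors will be registered to every member of the band, and FAST will be rerun with `-A` for the maps, `-a` for the transform, and `-P`. The last option is mandatory, because age matching may add little if it affects initialization alone.

Withheld scans will be segmented with our priors, with no priors, and with MNI seeding. For gray and white matter separately, we will report signed volume differences and Dice overlap, 2|A∩B|/(|A|+|B|), where A is the automatic mask and B the manual one.

We anticipate better gray matter overlap than without priors, but assume no white matter gain. Support for this approach is limited and comes mostly from younger adults, so we will measure the benefit locally and apply no borrowed correction factor.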